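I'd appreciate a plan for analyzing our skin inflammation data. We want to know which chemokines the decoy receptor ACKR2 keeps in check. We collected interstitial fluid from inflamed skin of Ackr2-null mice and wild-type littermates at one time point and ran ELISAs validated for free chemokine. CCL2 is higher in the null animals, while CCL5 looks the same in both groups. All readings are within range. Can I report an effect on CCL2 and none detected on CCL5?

A free ligand rises only to the extent that an intervention actually takes it out of the decoy's grip. With a blocking antibody, that can vary by ligand, so an unchanged level calls for testing release from preformed complexes. Your mice lack the receptor altogether. Neither chemokine can remain bound to it, so you can skip that test and report the comparison as you propose.

1. Average technical replicates so that each mouse contributes one value per chemokine.
2. Compare log concentrations between genotypes, accounting for litter and sex as your design requires.
3. Report each null-to-wild-type ratio with its 95% confidence interval, and adjust the tests for the two comparisons.
4. Plot the individual animals, and state how large a CCL5 change the interval still allows.

If the statistics bear out your impression, write that loss of ACKR2 raised free CCL2 without detectably changing free CCL5 at this time point. Keep the claim to free concentrations, since production and other clearance routes also shape those levels.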